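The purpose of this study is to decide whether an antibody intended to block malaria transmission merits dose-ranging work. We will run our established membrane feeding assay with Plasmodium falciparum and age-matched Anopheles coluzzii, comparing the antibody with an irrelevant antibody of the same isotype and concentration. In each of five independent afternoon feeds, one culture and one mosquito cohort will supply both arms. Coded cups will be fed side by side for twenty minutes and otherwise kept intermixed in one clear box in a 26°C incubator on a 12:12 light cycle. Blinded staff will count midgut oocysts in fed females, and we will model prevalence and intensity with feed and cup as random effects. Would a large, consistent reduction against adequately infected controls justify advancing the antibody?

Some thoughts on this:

Could anything other than specific antibody activity produce fewer oocysts in one arm? Adding antibody also adds protein and dilutes the blood meal, either of which might affect infectivity. However, the irrelevant antibody is present at the same concentration and has the same isotype, so it shares those effects and the general Fc properties. If the test antibody recruits complement after binding parasites, that is a legitimate way of blocking transmission.

What about the clear box and the incubator? The box admits light and may create small gradients in warmth or humidity, and early parasite development is sensitive to heat. Yet 26°C is suitable for P. falciparum, and intermixed cups give neither arm a consistently better position. Afternoon feeding may influence appetite and mosquito physiology through the daily rhythm, but both arms feed at the same moment. These conditions could shift infection overall, and adequately infected controls would show that they had not suppressed it too far.

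Might the twenty minutes on the feeder matter? Cooling can activate gametocytes prematurely, but side-by-side feeding from one culture exposes both arms equally. If the antibody discouraged feeding, unfed females could masquerade as protected ones, except that only fed females are counted. Coding and blinding also keep expectations out of the dissections.

Is the replication real, given that mosquitoes in a cup share a meal and oocyst counts are highly uneven? Treating every mosquito as independent would exaggerate precision, but the model accounts for both cup and feed. Five independent feeds make it very unlikely that one odd culture or cohort could explain a large, repeated difference. Measuring intensity alongside prevalence also catches an effect that heavy infections might otherwise hide.

Yes, a large, consistent reduction against adequately infected controls would justify advancing the antibody to dose-ranging work. I am confident that the comparison supports that limited decision, since the side effects I can identify fall on both arms alike. The study should proceed as designed.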